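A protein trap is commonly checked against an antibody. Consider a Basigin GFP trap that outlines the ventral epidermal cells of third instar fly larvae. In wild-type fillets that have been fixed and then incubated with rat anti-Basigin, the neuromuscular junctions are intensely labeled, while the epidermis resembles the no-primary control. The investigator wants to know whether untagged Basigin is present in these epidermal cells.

The telling detail is that the fixative reached the tissue before the antibody did. That order can leave epidermal Basigin invisible even when neuromuscular junctions stain intensely, so the junctions provide no grounds for rejecting the trap. Incubate unfixed fillets with primary, initially 1:100 in detergent-free saline, for 15 minutes at room temperature. Only then rinse and fix. Use Tween-20 rather than Triton X-100 afterward, a reported requirement of this antibody that cannot recover the signal on its own. Judge the outcome by whether epidermal outlines appear and match the trap.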